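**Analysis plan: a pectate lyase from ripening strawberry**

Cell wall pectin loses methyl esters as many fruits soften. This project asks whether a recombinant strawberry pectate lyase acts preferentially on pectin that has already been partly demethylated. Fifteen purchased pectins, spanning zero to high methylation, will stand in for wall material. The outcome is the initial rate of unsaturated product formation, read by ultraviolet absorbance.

Conventionally, rates at one concentration are plotted against methylation, which ignores chain length, a potentially stronger predictor. We will therefore measure methylation chemically and molecular weight by size-exclusion chromatography. Our model will include standardized size alongside linear and quadratic methylation terms, with collinearity and leave-one-pectin-out checks. A size effect in this plant enzyme will be tested, not assumed.

Because methylation may chiefly alter Km, preferences can fade or reverse as substrate rises. Three size-matched pectins will undergo Michaelis–Menten analysis at 0.01–2 mg/mL. Any claimed preference must survive size adjustment and agree with these kinetics.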